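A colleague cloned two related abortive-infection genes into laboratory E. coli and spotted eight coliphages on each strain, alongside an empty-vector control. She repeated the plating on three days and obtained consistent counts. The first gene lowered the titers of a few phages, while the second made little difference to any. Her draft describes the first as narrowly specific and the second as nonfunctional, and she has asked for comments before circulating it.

Measure phage replication in liquid for all sixteen pairs before keeping either description. A plaque can form even when each infected cell releases fewer progeny. As an illustration, a fivefold drop in yield might leave the count intact, yet amount to 125-fold over three cycles. Agreement across days cannot exclude this, so the apparent negatives need the test most.

1. Grow both defense strains and the control to the same exponential-phase density under identical induction. Confirm that neither gene slows growth, which could lower phage yield by itself.
2. Give each culture the same dose, starting at 0.001 to 0.01 phage per cell. Add that dose to cell-free medium to establish input.
3. Shake for about three hours. Use a pilot time course to adjust dose and duration for each phage, so that the control amplifies at least a hundredfold. Sample before it levels off and inhibited phage can catch up.
4. Remove the cells and titer all samples on the same permissive strain lacking either gene.
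5. Compute R = final titer / input titer, then log protection = log10(control R / defense R). Give the mean and uncertainty from at least three biological replicates.

With a well-amplified control, R near or below one means no net replication. R above one but reproducibly below the control means partial defense. A control that barely amplifies makes the test uninformative. Compare the genes within each phage, because cycle times differ, and remember that leftover input caps measurable protection.

Present both assays together. The advantage of liquid is documented for only one abortive-infection family in enteric bacteria, and any large plating reductions remain valid evidence. Write "no defense detected" only where both assays are negative. Any claim that these genes act by abortive infection needs a separate test at about five phages per cell, showing that cells die while releasing few progeny.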